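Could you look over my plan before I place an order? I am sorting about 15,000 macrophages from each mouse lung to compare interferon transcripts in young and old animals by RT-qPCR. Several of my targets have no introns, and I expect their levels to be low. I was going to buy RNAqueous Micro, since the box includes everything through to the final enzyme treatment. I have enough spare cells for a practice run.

I would order RNeasy Plus Micro instead. Your assays cannot distinguish cDNA from genomic DNA, so carryover will inflate the readings. With tiny samples, that kit's gDNA Eliminator column usually leaves only traces, whereas the DNase supplied with RNAqueous can leave DNA that even redigestion fails to clear. The support for this is narrow and comes from zebrafish embryos, so test your macrophages.

1. Sort into lysis buffer, adding no more than the buffer's own volume.
2. Make about five preparations with the Eliminator column and five without it. Treat half of every eluate with Heat&Run DNase.
3. Amplify 2 ng of each, omitting reverse transcription, for a mouse repeat such as B1 and an ordinary gene whose primers work on genomic DNA. Include water controls. The gene alone can look negative while DNA remains.
4. For each assay, estimate the surviving fraction as 2^(Cq untreated − Cq treated).

If only the repeat appears, and faintly, the extra digest is optional. If both appear, adopt it and test again.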